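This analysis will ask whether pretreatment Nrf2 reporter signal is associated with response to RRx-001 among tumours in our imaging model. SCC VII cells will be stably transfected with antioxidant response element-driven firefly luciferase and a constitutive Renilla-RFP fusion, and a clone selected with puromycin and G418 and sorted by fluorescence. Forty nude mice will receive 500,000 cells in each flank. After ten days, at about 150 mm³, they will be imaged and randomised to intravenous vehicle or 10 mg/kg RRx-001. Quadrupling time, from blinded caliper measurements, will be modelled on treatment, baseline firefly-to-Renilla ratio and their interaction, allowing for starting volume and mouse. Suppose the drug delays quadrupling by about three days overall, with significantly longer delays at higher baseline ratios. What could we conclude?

Your comparison is between tumours from one clone, randomised after imaging, so I would ask what else could differ along with their ratios. Transfection and cloning may well have changed growth relative to parental SCC VII. However, both arms share those changes, so even a large one would limit generalisation without creating your interaction. The vehicle arm also accounts for any tendency of high-ratio tumours simply to grow more slowly untreated.

The ratio itself deserves more thought. Dividing by Renilla largely cancels cell number, but not everything else. Haemoglobin absorbs Renilla's blue light more strongly than firefly's redder light, the substrates are delivered differently, and only firefly needs ATP. Adjusting for volume removes some of the depth effect, but differences in blood content and perfusion could plausibly rival the true Nrf2 variation within a clone, and could also influence response to an intravenous drug. That would matter for a claim about Nrf2 biology. Your question, though, is whether the measured signal is associated with response, and it would be under either explanation.

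You could therefore conclude that RRx-001 delays quadrupling by about three days on average, and that a higher pretreatment reporter ratio is associated with a longer delay in this model. Report the interaction as extra days of delay per increment in ratio, with its confidence interval. Showing that Nrf2 causes the sensitivity would require manipulating it, and extending the finding to parental or other tumours would require testing them.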